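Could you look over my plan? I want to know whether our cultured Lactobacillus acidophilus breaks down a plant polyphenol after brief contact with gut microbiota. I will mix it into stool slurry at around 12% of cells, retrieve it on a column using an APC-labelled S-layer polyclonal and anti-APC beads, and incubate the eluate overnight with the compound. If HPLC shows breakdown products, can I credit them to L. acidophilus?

Not on that evidence. This capture brings along other live species despite the antibody's preference, probably because they cling to the target. Overnight, even a small minority could multiply and make your products.

Clean up the capture first. Once the beads are bound, wash in separation buffer at 13,000 × g for 5 minutes, take the pellet up in 0.25% (w/v) trypsin-EDTA, and give it 15 minutes at 37 °C before loading. Your cells will still fluoresce and be retained. As you need them active, compare viability against an untreated portion.

From stool, the result will be cleaner but still mixed. Run cytometry on the eluate and flow-through, but remember that an eluate reading about 95% target can look far less pure by sequencing. Plate it and run 16S sequencing both before and after the overnight incubation.

Use the treated eluate to screen for breakdown. If other species remain, assign the activity to the enriched fraction, and test restreaked, identified isolates before naming L. acidophilus as responsible.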